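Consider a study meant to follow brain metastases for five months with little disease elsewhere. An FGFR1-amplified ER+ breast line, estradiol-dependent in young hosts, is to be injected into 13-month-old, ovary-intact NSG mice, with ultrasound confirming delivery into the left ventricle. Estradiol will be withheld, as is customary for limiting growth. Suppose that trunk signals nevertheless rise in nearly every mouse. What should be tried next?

Misplaced injections seeding the chest would be the usual suspect, but delivery is confirmed by ultrasound.

Notice instead that the means of restraining growth has been borrowed from animals at another stage of life. Withholding something works only if the cells need it in their present surroundings, and that need can vary between hosts. An investigator who takes it as constant will blame residual ovarian estrogen, ovariectomize a fresh cohort, and spend months meeting the same problem.

In aged mice, such a line can progress similarly in brain and body with or without ovaries, and without any supplement. The explanation is unknown, and non-ovarian estrogen has not been excluded. The next study should therefore accommodate systemic disease. Image the two regions separately, define humane endpoints for body burden, and use a pilot to learn whether brain lesions become measurable before those endpoints arrive. Allow also for age-related deaths. With 65% survival and 80% brain incidence, an expected ten affected survivors requires 10/(0.65 × 0.8), or 20 mice.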